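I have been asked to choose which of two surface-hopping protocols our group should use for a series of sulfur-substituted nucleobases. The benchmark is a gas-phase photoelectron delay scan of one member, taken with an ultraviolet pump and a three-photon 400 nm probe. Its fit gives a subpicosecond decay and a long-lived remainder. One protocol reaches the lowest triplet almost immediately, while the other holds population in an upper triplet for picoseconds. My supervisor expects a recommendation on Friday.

These spectra arise mainly when the probe ejects the promoted electron and leaves the hole where it was. The scan therefore weights each population by access to its matching cation. If the upper triplet has a deep hole, both simulations could be consistent with the data, and choosing the faster one might reward an omission.

I will first extract the dominant configurations, treating triplets separately. Seeing the singlets tells me nothing about a triplet that has no low-lying singlet partner. For each state, at its own geometry, I will estimate the electron energy as 9.3 eV − [E(matching cation) − E(state)].

If all values are comfortably positive, I can favor the faster protocol once I have considered overlapping bands. If the upper triplet's value is near or below zero, Friday's answer is that this benchmark cannot decide. That would not prove the slower protocol right. I would request extreme-ultraviolet spectra extending to high binding energy, or transient absorption with the same pump, to see whether that triplet accumulates. Solution rates would serve only as qualitative guidance for our gas-phase simulations.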